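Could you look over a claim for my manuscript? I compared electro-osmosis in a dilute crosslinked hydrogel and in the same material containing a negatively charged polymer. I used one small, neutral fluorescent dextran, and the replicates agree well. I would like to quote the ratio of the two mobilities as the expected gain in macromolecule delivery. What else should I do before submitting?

Add larger tracers, because that ratio may hold only for the size you tested. Even in 2% gels, bigger molecules can travel slower in the plain network but faster in the charged one, multiplying the gain severalfold. Test 3, 10 and 70 kDa, plus your cargo's size, in the intended medium with three or more channels per gel. Obtain each gel's field E from its measured resistance, current and length, calculate (v_on − v_off)/E, and quote ratios size by size. Evidence here is slim and inconsistent across labs, so check both slopes yourself.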